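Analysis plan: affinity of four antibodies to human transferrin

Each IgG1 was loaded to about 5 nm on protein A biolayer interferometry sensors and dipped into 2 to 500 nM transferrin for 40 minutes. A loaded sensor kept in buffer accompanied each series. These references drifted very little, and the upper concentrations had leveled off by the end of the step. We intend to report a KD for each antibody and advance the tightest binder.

No plateau will be treated as equilibrium until it has been checked. Some antibodies leave protein A faster once they bind antigen, so a flat trace can be binding offset by loss. The reference never meets antigen. However stable it is, neither subtracting it nor dividing by its remaining fraction corrects this. Losing a tenth of our load would erase half of a 1 nm binding signal.

1. For each antibody, load sensors equally and dip them into 500 nM transferrin, an unrelated protein, and buffer. Also dip an unrelated antibody into transferrin. Test all four candidates, because a shared constant region does not ensure shared behavior.
2. Record well past the plateau, for up to two hours.
3. Inspect the raw traces. A decline faster than the reference, seen only with the matching pair, indicates induced release. Crossing below the reference is strong evidence, but remaining above it does not clear a candidate.
4. Remeasure affected antibodies after covalent coupling to amine-reactive sensors. Their capture plateaus will be regarded as depressed and their observed rates as probably inflated. Short, dilute associations lessen the error but may miss equilibrium.
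5. Keep ordinary subtraction for unaffected antibodies, and confirm that covalent coupling gives matching shapes and constants before reporting.

If affected capture data must be fitted, we will approximate the subtracted signal as

S(t) = α[Rm − L(1 − exp(−kloss·t)) + D(t)], with α = 1 − exp(−(kon·C + koff)t).

Here C is antigen concentration, Rm is the loss-free amplitude, L is the loading signal, kloss is the complex's release rate, and D is the reference's decline. We will fix koff from covalent measurements. These fits depend on starting values and will serve only for comparisons.

The prevalence of induced release is unknown, so our controls will decide each case.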